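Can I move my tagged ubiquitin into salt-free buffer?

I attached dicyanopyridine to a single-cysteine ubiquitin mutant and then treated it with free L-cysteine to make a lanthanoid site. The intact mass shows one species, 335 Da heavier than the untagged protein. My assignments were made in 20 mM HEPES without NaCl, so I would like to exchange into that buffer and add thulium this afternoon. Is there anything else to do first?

Go ahead with the buffer exchange and titrate as usual.

Low salt causes trouble while cysteine is still being condensed onto the two nitriles. That reaction tends to stall in dilute cysteine, even overnight, so it is run with both 0.5 M aminothiol and 300 mM NaCl. A stalled sample would be 127 Da above the untagged mass if neither nitrile had reacted, or 231 Da above it if only one had. Your 335 Da equals 127 plus two additions of 104. Both nitriles are therefore converted, and another incubation would gain you nothing.

After the exchange, measure the absorbance at 280 nm. Calculate the concentration with the protein's extinction coefficient plus 6850 M⁻¹ cm⁻¹ for the tag. Ubiquitin absorbs weakly, so omitting this term would greatly inflate your estimate. Then add thulium to about 0.6 ions per tag, since substantially more can broaden signals and precipitate the protein. Record a matching diamagnetic reference in the same HEPES buffer.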